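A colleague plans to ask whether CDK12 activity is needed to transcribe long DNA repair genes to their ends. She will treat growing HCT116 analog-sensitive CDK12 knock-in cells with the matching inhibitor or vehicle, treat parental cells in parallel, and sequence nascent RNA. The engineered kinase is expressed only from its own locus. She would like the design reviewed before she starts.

The design is sound. This line falls short when isolated nuclei are labeled with an ATP analog to map substrates, and that job calls for additional analog-sensitive kinase. Her readout is RNA from inhibited living cells, so there is no analog labeling step that could be too faint. She needs only a kinase that the drug switches off, and raising its abundance could change the very response she wants to measure. The parental cultures will reveal drug effects unrelated to the engineered kinase. She should proceed with the knock-in as planned.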